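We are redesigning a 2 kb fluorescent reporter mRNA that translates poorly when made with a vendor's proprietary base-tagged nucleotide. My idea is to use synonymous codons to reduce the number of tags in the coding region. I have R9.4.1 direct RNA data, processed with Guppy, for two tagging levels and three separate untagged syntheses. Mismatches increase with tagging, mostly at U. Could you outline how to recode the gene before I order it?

A quick redesign would strip out uridines and might leave you with more tags than before. U is this system's most error-prone base and can take most of the added mismatches when the tag is on C. Many synonymous changes replace U with C, so the mistake could backfire.

Settle the target first. Work out mismatches / (matches + mismatches) for each nucleotide position, and deduct the untagged average for that very position. Let variation among the untagged syntheses determine how much coverage and change you require. Then sort the sites and inspect about 100 from each end. You want the base that crowds the high end compared with both the low end and the whole message. Its lead should hold with longer or shorter lists and fade when untagged runs are compared with one another.

Next, choose synonymous codons that reduce that base while avoiding rare codons. The ranking has not been widely tested and will not reveal the tag's chemistry, so check it on your current template with a known analog before ordering.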